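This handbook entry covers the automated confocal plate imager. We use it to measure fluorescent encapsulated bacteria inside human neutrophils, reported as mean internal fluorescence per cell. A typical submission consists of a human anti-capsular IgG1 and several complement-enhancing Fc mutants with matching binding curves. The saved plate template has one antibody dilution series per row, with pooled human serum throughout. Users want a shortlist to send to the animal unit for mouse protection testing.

1. Change the template so that every antibody is tested in both 2.5% recipient-strain mouse serum and 2.5% IgG/IgM-depleted human serum. Human complement alone can make a parent that protects mice look inactive, and better imaging cannot correct that.
2. Keep the human neutrophils, because mouse serum supports their uptake at this concentration. Use more only if the positive control is barely above background.
3. Duplicate each candidate in each serum after heating that serum at 56°C for 30 minutes. Lost uptake indicates complement dependence. Add no-antibody and irrelevant IgG1 wells to define background.
4. Dilute antibodies twofold from 8 µg/mL to obtain comparable curves. Opsonize for 20 minutes at 37°C, shake with one neutrophil per ten bacteria for 30 minutes, fix, and image.
5. Export raw intensities, because scaling to the parent conceals its change between sera.
6. Shortlist from the mouse curves, favoring antibodies also active in human serum. Expect a smaller benefit in animals if the gap narrows.
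7. Request parent groups at the mutant's dose and threefold higher. The species effect rests on one antibody family, and these curves are not validated for predicting doses.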